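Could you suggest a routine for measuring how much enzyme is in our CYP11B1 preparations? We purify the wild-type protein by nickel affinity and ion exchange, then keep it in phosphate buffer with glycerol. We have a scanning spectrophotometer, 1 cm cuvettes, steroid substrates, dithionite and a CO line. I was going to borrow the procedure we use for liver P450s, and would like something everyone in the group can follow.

Your liver procedure will undercount this protein, because dithionite leaves some CYP11B1 unreduced and unable to bind CO. Saturating it with substrate does not cure that. Run two samples of approximately 1 µM from each preparation, recording absolute spectra against matched blanks.

1. Give one sample 5 mM Cymal-5 and no substrate. This is the essential change, as it allows complete formation of the reduced CO complex. Do not assume another detergent will work.
2. Add fresh dithionite, scan, then introduce CO and wait for the maximum near 448 nm. Check that no 392 nm band survives, which a difference trace would conceal.
3. Subtract the pre-CO scan. Multiply (ΔA450 − ΔA490) by the dilution and divide by 0.091 for stock µM.
4. Give the other sample only 400 µM 11-deoxycorticosterone. When it has shifted fully to about 392 nm, multiply A393 by the dilution and divide by 0.096. An incomplete shift may mean leftover imidazole.

Prefer the second value if reduction is partial or a 420 nm peak grows, remembering that it requires pure protein and can include inactive heme. Exclude Cymal-5 from activity assays.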